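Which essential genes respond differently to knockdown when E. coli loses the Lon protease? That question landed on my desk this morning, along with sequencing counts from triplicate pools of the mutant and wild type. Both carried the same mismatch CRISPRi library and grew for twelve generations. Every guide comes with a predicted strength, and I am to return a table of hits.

I should picture a gene that wild type can barely afford to repress. If losing Lon makes that worse, only feeble guides can show it, since the others already hit the floor. Its area between curves would be tiny. My table therefore needs two tests per gene: area, and f_mutant(0) − f_wildtype(0), where f is fitness fitted against predicted strength. Guides rated zero can still repress, so I won't force the fits through the origin. A 95% interval excluding zero on either test earns a row, labelled by test and direction.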